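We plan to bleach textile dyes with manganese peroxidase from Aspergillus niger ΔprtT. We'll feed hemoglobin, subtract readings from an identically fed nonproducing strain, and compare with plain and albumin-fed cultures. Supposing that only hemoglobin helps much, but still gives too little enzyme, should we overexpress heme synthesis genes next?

Hemoglobin's own peroxidase activity is the obvious worry, but your nonproducing strain covers that. I'm more interested in your crediting one small part of a large additive, since the remainder can have effects too. In malaria parasites, candidate gene activators get credit for expression that their DNA-binding partner can drive alone, for unknown reasons. Your heme likewise arrives attached to grams of protein, so you could be engineering away a shortage that doesn't exist.

Albumin won't protect you, because it happens to reproduce little of hemoglobin's benefit. Heme-free soy protein or skim milk can reproduce all of it, even in ΔprtT, while hemin may do nothing. Reports conflict, so first try 5 g/L soy and 7.5 g/L milk against hemoglobin for four days, with and without fresh hemin. If protein works and hemin adds nothing, keep supplementing and target proteolysis and secretion.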